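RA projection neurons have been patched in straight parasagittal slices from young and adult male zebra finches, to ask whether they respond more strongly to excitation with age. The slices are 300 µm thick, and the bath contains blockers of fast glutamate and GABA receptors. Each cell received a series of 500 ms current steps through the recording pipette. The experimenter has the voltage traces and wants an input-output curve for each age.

These traces arise when current flows from the pipette across the cell's membrane. A small step ΔI produces a steady voltage change ΔV, so input resistance is R = ΔV/ΔI. Larger steps evoke N spikes in 0.5 s, giving a rate f = N/(0.5 s).

A tract-evoked response arises differently. Its maximum is roughly n × q, where n counts the intact axons and q is the mean single-fiber current. Parasagittal cutting can reduce n by severing HVC fibers that leave the plane. That is the reason to try mounting hemispheres dorsal side down on a ramp of about 26° when counting HVC inputs.

Here the pipette supplies the drive and fast synaptic transmission is blocked, so n enters neither R nor f. Tilting should matter little, and the existing slices are suitable.

Proceed with the ordinary analysis. Plot f against injected current for each healthy cell, take the slope of the rising portion as its gain, and note the smallest step that evokes a spike. Compare ages with cells grouped by bird.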